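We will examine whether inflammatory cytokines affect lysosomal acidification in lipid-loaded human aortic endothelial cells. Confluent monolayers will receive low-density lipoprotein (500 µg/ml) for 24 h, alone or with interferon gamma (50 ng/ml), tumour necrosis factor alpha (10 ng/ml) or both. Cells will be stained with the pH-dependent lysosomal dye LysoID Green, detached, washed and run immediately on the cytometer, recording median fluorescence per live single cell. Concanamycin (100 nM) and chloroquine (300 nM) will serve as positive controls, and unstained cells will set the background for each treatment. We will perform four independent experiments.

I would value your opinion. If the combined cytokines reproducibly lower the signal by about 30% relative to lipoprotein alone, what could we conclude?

LysoID Green accumulates in acidic organelles, and the cytometer sums its fluorescence over the whole cell. The signal therefore depends on both how acidic those organelles are and how much volume they occupy.

Could volume change enough to matter here? A 30% fall would need only about 30% fewer lysosomes, or diameters roughly 11% smaller, at unchanged pH. Interferon gamma and tumour necrosis factor can alter endothelial cell size, autophagy and lipoprotein handling, so changes of that scale over 24 hours are plausible, and the lipoprotein-only group would not share them. Expansion of the compartment could equally conceal part of a larger pH rise. Concanamycin confirms that staining requires acidification, but neither the drug controls nor background subtraction separates these explanations.

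You could conclude that the combined cytokines reduce acidic-compartment staining in lipid-loaded cells. Impaired acidification is a reasonable hypothesis, but reproducing the fall four times would not distinguish it from a smaller lysosomal compartment.

To settle this, chase a dextran carrying both a pH-sensitive and a pH-insensitive fluorophore into lysosomes, and calibrate the ratio with ionophore-containing buffers of known pH for each treatment. In parallel, image LAMP1 to measure lysosome number and size. A higher calibrated pH would support an acidification defect, whereas unchanged pH with less LAMP1-positive volume would point to fewer or smaller lysosomes.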